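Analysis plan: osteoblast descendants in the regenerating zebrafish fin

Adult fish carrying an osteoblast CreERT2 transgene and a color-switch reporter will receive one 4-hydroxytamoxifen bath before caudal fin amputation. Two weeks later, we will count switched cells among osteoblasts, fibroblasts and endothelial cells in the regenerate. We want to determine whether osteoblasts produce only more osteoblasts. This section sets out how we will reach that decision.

A claim of restricted fate depends on missing label, so we will not base it on one sparsely labeling reporter. In mouse embryos induced at E8.5 with Wnt2-CreERT2, lung labeling typically differs more than tenfold between EYFP and mTmG, and the weaker mTmG can miss a true fate. We will treat this as a risk to check in fish.

Apparently unlabeled populations will first be searched in deep confocal stacks with cell-type markers. If they stay negative, we will breed siblings carrying the same driver with either our reporter or a second one expressed in those tissues. Fish from two or three clutches will be treated identically, with an untreated group to assess leak. We will measure total switched cells by flow cytometry and score each disputed population by matched imaging.

Fewer cells with unchanged fates will indicate underlabeling. A fate found with only one reporter will be accepted if untreated fish are unlabeled. Absence with both will count as stronger, though inconclusive, support for restriction. Pending that comparison, we will report other fates as "not detected."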